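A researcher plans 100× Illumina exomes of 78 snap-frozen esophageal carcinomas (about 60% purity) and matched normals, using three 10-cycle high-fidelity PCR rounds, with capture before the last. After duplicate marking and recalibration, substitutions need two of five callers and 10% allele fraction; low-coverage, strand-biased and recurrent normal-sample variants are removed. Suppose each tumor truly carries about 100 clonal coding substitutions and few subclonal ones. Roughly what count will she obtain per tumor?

At 60% purity, a clonal heterozygous substitution in a diploid region has an expected allele fraction of 30%. At 100× that means about 30 supporting reads, with a standard deviation of roughly five, far above the 10% cutoff. Even one mutant copy among four tumor copies gives about 19%. Two of five callers should readily agree on such variants, so losses will mainly come from poorly captured exons, with a few from highly amplified regions and the filters. Roughly 5–15% is a reasonable allowance.

Could 30 PCR cycles inflate the count? A high-fidelity polymerase makes roughly one error per million bases per doubling, so the accumulated rate is a few per 100,000 bases. Those errors are scattered across independent molecules. To pass, the same error would have to appear in about ten of 100 reads at one site, whereas an early error belongs to just one starting fragment, whose copies are collapsed by duplicate marking. With ordinary library complexity, this adds almost nothing. Snap-freezing avoids formalin damage, and the matched normals and artifact filters remove germline variants and most systematic errors.

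With few subclonal mutations to add, she should obtain **close to the true 100, roughly 85–95 coding substitutions per tumor**, nearly all of them real.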